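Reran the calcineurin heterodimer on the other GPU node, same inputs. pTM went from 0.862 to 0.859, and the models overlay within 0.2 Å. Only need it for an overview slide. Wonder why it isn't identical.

Nothing is wrong. A pTM change of 0.003 and an overlay within 0.2 Å mean you got the same prediction, so use either model for the slide.

The small difference most likely comes from one or both of these:

- GPU arithmetic isn't exactly reproducible. Floating-point sums depend slightly on the order of operations, which can change with the card, driver or library version, and even between runs on one card. Those rounding differences then carry through the network's layers and recycles.
- The random seed may have changed. Standard AlphaFold2 picks a new one unless you set it, and the seed controls which alignment sequences are sampled, so identical input files can give slightly different inputs to the network. ColabFold uses a fixed seed by default, which would make arithmetic the likelier explanation.

If you're curious, compare the seeds in the two logs. Should you ever need closer reproducibility, fix the seed, reuse the saved alignments, and run the same software on the same GPU type, although the last digits may still vary. There's no reason to rerun for this.

For scale, 0.2 Å is comparable to the coordinate uncertainty of a good crystal structure, and independent structures of the same protein often differ by more. A difference worth investigating would be the regulatory subunit moving to another site, or a confidently predicted domain shifting by several ångströms.

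On the slide, give the catalytic A and regulatory B subunits contrasting colours and label it as a predicted model with pTM 0.86, which is true of both runs. If you used full-length calcineurin A, much of its C-terminal regulatory region is disordered without calmodulin, so you can hide the low-confidence stretches for a cleaner picture and say so in the caption.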